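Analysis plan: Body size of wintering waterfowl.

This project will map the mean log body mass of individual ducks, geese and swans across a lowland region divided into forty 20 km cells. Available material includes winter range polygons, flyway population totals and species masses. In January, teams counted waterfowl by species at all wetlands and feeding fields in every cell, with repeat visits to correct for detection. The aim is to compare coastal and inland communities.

We will calculate the usual abundance-weighted mean, Σnt/Σn, where n is a species' corrected count in the cell and t is its log mass. Weighting becomes risky when local numbers must be guessed from total population divided by range area. Such guesses can add more error than they remove, making equal species weights the better starting point. Here, every cell has its own reliable counts, so that concern does not apply. We will use those counts directly and compare the resulting means between coastal and inland cells.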